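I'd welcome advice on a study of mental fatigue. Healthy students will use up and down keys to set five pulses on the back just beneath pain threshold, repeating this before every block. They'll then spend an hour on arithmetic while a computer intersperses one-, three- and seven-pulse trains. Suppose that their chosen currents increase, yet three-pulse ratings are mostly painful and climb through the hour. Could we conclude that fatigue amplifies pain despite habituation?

Not from this design. Your two measures differ in who is directing the stimulation, as well as in what the person is doing. When people direct and anticipate a stimulus, it probably hurts less than when it simply happens to them. Recurrent pain may sensitize them as well, and the true cause isn't established.

The keys thus let students accept a current that may be too strong once the computer takes charge. Each new setting can carry more current into the next block. You would attribute the resulting pain to fatigue, and overstate its effect.

Your whole pattern can appear with no arithmetic. In conditioning tasks, a self-selected subthreshold current can be painful on most test trials, even after shortening the train from five pulses to three. Repeated selection fails to correct it, and ratings can increase while the currents seem to show habituation. Whether distraction by arithmetic changes the size is something you must measure.

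Add a counterbalanced session with an easy task and the same stimulation schedule, and compare the two within people. Pilot that easy session first, seeking about 50% painful reports, and try two pulses if it runs high, then recheck. In both sessions, tabulate current beside ratings for each block. If they rise together, suspect that recalibration is overcorrecting before you invoke fatigue.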